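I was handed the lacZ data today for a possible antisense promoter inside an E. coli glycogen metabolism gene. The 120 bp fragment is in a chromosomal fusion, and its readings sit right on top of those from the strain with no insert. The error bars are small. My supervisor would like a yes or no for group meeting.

Each reading is promoter output plus background, and inserting DNA can change the background. My fragment could remove a few units of read-through and supply a few of its own, producing this tie however tight the replicates are.

I need the identical fragment with every lacZ-facing −10 element disabled, using A to T at −11 for sigma-70. I'll assay it alongside the others and subtract its mean from the intact mean. A reproducible drop on mutation means yes, even with the tie. Until then, my answer for the meeting is "unresolved."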